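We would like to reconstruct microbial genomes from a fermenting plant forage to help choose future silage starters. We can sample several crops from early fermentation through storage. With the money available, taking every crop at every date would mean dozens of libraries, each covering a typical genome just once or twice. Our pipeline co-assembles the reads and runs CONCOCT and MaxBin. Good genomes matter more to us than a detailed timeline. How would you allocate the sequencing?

Put the budget into 10–20 deeper libraries as your first design, choosing the most dissimilar crops and stages. Assemble them jointly, while retaining one coverage profile per library so that the contrasts survive.

Sampling everything looks thorough, but both your binners lose accuracy on simulated communities when constant total depth is parceled into more samples, and you should anticipate the same in silage. The fault could lie in transformations and distributional approximations that suit sparse coverage poorly, or it could lie in handling many coverage dimensions regardless of depth. MetaGen, which clusters raw counts with a multinomial mixture, moves in the opposite direction, most likely because added samples sharpen the differences among species' profiles. It is the option for a dense timeline, though it has trouble with species that change in lockstep.

The picture varies between research groups. Generate realistic silage-like data at your total depth for 5, 10, 20, 40 and 80 libraries, repeat with a few seeds, and compare all three programs on precision, recall and adjusted Rand index. Since genomes are your priority, order about 15 libraries unless that exercise favors another number.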